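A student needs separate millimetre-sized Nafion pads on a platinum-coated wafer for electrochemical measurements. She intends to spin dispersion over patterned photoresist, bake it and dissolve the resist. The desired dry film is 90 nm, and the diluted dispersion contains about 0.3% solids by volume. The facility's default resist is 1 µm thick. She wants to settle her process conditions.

Question 1. Why might the default resist be inadequate?

The coating starts out wet. Its depth is about the dry thickness over the solids volume fraction: 90 nm / 0.003 = 30 µm. A 1 µm step remains immersed almost throughout drying, promoting a connected film that may pull pads loose.

Question 2. What should she start with?

She should choose 15–20 µm resist, whose walls emerge in time to partition the liquid. She then combines one part 5% Nafion with five of isopropanol, spins at 750–1000 rpm for 3–10 seconds, and cures in a convection oven for 20 minutes at 120 °C. Liftoff follows, with solvent, duration and agitation established on a coupon.

Question 3. How far can she trust that choice?

It is a starting point from one laboratory, with no demonstrated minimum height. Her coupon should include her smallest pads and be checked for thickness inside them, rims, losses and bridges. If bridges form, her first remedy is to apply less Nafion.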